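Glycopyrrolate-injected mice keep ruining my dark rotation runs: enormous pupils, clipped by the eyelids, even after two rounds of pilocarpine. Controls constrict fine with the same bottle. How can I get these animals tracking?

Glycopyrrolate is blocking the muscarinic receptors that pilocarpine needs to constrict the iris, which is why the same bottle works in controls. Stop the repeat drops, since they add systemic exposure that could confound your comparison. Physostigmine depends on the same receptors and is unlikely to be a reliable rescue. If the glycopyrrolate must stay, try weakening the adrenergic dilator as well. I would work through these options in order.

1. Ask whether you need the glycopyrrolate. If it is only there to reduce secretions, omit it or give it after recording. If it is left over from a procedure, allow a day or more and confirm that the light reflex has returned.

2. Add brimonidine 0.2%/timolol 0.5% (Combigan), since brimonidine reduces noradrenaline release at the dilator. This is unproven with glycopyrrolate, so pilot it and log pupil size in darkness. Try 1 to 2 μL at injection, then the same volume of 1 to 2% pilocarpine five minutes later, wicking away excess, and record 15 minutes afterward. Give both in every session, including controls. Watch for sedation, which lowers gain, and for cooling or a slowed heart.

3. Pilot half and quarter glycopyrrolate doses in a few mice, checking pupil size every ten minutes. Confirm that the peripheral effect you need survives, because it may fade along with the dilation. If the drug is a control for a centrally acting antimuscarinic, keep the matched dose.

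4. Track the pupil you have. Raise the maximum pupil size, center the camera on the eye opening, mask the lids and fit an ellipse to the visible left and right arcs. Those usually preserve horizontal position, though vertical position will be less reliable. Avoid a simple dark area centroid, since clipping biases it and can underestimate gain. If the live tracker cannot cope, save video and label edge points with DeepLabCut.

5. If too little edge remains, use a method that ignores the pupil, such as a small corneal marker, an implanted magnet with a sensor, or a search coil. These need protocol approval and should be used in controls too.

Calibrate at the recording pupil size, and validate the fit by masking the top and bottom of the pupil in good control videos to see whether the gain holds. A few controls dilated with tropicamide will reveal any remaining pupil size bias. Glycopyrrolate also reduces tears, so apply thin artificial tears between runs and wick away the excess.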